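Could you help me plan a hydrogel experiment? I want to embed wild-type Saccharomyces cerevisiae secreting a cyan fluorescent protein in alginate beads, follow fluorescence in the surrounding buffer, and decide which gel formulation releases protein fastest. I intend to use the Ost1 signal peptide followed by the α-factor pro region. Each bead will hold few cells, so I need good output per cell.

Release curves reflect secretion as well as passage through the gel, so settle the leader first. Your hybrid secretes less superfolder GFP in this yeast than Ost1 alone, which suffices for ER entry. If Ost1 works by outrunning folding, your protein may benefit similarly, but results vary among labs and even among fluorescent proteins.

Compare Ost1 alone, the hybrid and the complete α-factor leader in copy-matched liquid cultures, blotting cells and medium for amount and size. For low yield with cyan vacuoles, try deleting Vps10 domain 1. Then embed the best secretor of correctly processed protein.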